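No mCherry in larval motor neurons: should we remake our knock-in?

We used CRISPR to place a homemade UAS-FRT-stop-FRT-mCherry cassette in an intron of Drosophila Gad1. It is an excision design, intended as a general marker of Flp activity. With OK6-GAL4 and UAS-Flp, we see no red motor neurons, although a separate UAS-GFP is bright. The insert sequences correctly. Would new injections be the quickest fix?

Hold off on injecting. These motor neurons are glutamatergic, and Gad1 marks GABAergic cells. Having its own UAS does not guarantee that a reporter works inside a locus the cell keeps off. Another insertion there could be equally dark.

Set up two crosses together. Put your knock-in with nSyb-GAL4 and UAS-Flp, and look for a reproducible subset of red neurons. Also put OK6-GAL4 and the same Flp with a Flp-dependent reporter known to label motor neurons.

If the first fails, investigate your stock or cross. If the second fails, check the driver, Flp and detection. If both work, your line is functional, and zero is the real labelling result for this locus in these cells. It does not establish zero excision, which you would test by PCR across the cassette in sorted GFP-positive cells.

Host silencing is a proposed explanation, drawn from limited evidence with inversion cassettes, so let these crosses decide. For a general Flp marker, use a well-characterised permissive landing site.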